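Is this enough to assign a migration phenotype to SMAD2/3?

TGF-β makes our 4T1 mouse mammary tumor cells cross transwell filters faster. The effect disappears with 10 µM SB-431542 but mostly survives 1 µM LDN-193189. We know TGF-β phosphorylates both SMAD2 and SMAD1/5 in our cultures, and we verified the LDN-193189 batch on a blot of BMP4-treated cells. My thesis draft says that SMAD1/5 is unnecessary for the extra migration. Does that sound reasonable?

Best answer: You cannot conclude that yet, because SMAD1/5 was probably still partly active. A concentration of LDN-193189 that fully stops BMP4 signaling merely weakens the phosphorylation triggered by TGF-β. A possible, unconfirmed reason is that blocked ACVR1 continues bringing SMAD1/5 to TGFBR1. Meanwhile, 10 µM SB-431542 stops both branches and cannot distinguish them.

Repeat the assay with 1 µM LDN-193189 plus just 0.125–0.25 µM SB-431542, which removes the remaining phosphorylation while mostly preserving SMAD2 activation.

Tune that dose in your own cells first, blotting at the signal's peak near one hour. Using normalized bands, divide the increase over unstimulated cells with inhibitors by the increase with TGF-β alone. Pick the lowest dose that leaves essentially no SMAD1/5 response and nearly all of the SMAD2 response. ID1 and ID3 induction should collapse while JUNB induction holds.

Include vehicle and each drug alone in the transwells. If only the mixture prevents the extra migration, SMAD1/5 probably contributes. Whatever the outcome, confirm it with a SMAD1/SMAD5 double knockout if you can.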